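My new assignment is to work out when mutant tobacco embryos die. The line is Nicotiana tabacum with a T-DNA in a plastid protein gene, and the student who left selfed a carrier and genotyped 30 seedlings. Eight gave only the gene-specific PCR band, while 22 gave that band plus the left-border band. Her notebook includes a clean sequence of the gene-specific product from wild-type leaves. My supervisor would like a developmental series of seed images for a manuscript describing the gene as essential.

Most people would start by opening capsules and counting aborted seeds. That assumes the homozygotes are dead, and I only know that none was scored. A third of carriers should be homozygous, and (2/3)^22 is about one in 7,500, so luck is a poor explanation. They could, however, be growing in the greenhouse.

Tobacco has two subgenomes. Primers can behave perfectly while an intact target is available, then amplify the same-sized homeolog once T-DNA interrupts both alleles. Her wild-type sequence cannot exclude this, and neither can a blank. I have no good figure for how often it happens, so I must check directly.

I'll begin by aligning the gene with its homeolog and any paralogs, looking for distinguishing bases under the primers' 3' ends and inside the product. I'll try the right junction as well as the left.

Then comes the test that decides the project, which is sequencing the gene-specific band from the 22 carriers. I'll set each read against the related copies and the genomic stretch of the border product. A target match supports a hemizygote. Consistent homeolog bases mean a probable living homozygote, which would undo the lethality claim.

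In that case I'll make primers with more 3' mismatches to the homeolog, moving outward if necessary. The suspects should lose the band and their hemizygous siblings should keep it. I'll retain one homozygote as a negative control. For independent confirmation, I'll test about 16 unselected selfed offspring by border PCR. A homozygote yields no negatives, while an ordinary hemizygote yields at least one with 99% probability. Antibiotic resistance won't do, since there may be a second T-DNA.

If all the reads are on target, homozygotes really are missing, and I must suspect the insertion itself, particularly if the right junction fails. An associated deletion or rearrangement is plausible, though unproven. I would want an independent allele before calling the gene essential or predicting Mendelian proportions of dead seeds.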